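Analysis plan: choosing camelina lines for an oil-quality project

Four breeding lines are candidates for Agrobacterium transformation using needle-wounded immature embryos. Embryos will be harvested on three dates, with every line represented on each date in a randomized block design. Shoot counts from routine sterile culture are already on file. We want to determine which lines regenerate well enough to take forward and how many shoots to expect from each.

The primary outcome will be adventitious shoots per starting embryo after pricking plus inoculation. No line will be excluded using the archived counts. They are not ceilings, since inoculating wounded camelina embryos can more than double their output even when inoculating intact ones changes nothing.

Each block will contain one dish of 20 embryos per line for each of five treatments: neither procedure, pricking, inoculation, both, and pricking with mock inoculation. If embryos are scarce, the combination takes priority. After co-cultivation, all dishes will receive 150 mg/L Timentin without hygromycin, and will be scored at ten weeks.

We will model dish yields with terms for block, line, pricking, inoculation and the interactions among the last three. The key contrast is the gain from inoculation in pricked embryos minus that in intact embryos. A separate comparison with the mock will distinguish bacteria from handling.

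Because the stimulation is not established across genotypes and could reverse, each line will be ranked on its own combined-treatment mean. Transgenic recovery will be assessed separately.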